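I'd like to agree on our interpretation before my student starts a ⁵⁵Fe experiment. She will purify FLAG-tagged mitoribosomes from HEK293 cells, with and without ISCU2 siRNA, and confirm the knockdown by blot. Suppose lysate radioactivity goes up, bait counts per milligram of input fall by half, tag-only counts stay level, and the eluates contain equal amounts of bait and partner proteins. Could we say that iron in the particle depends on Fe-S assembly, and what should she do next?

A hasty verdict would throw out this experiment because lysate iron went up, and would lose a valid result. That rise matters when bait counts stay flat or increase. Cells short of a core assembly factor accumulate iron, which may hide the loss of real mitoribosomal clusters. Labs differ in whether they see this, which is why lysate and resin should both be counted, as you plan.

In your scenario, however, the bait counts fall. Stray iron can only add radioactivity, wherever it sticks, so it cannot have produced that decrease. The level tag-only counts exclude a change in background, and the matching eluate blots exclude poorer recovery of the complex. You would not need to deplete the cluster-ligating subunits to interpret this outcome.

Have her run the comparison as designed, with ordinary biological replicates, and plot bait and tag-only counts per milligram of input beside the blots. If the readings come out as you describe, conclude that the particle carries iron that depends on Fe-S assembly, as expected for bound clusters.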